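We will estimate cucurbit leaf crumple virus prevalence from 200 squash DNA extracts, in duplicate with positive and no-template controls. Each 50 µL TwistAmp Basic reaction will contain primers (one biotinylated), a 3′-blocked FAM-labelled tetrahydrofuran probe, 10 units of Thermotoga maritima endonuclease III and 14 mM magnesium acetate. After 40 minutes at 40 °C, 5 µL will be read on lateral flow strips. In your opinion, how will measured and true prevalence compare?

The enzyme listed is endonuclease III, whereas this probe needs endonuclease IV. Endonuclease III cuts abasic sites by β-elimination, which requires a sugar that can open to an aldehyde, and tetrahydrofuran cannot do that. Losing some activity outside the enzyme's own buffer is beside the point, because no buffer would make this site a substrate.

The probe will stay blocked and unextended, so the product carrying both FAM and biotin will not form. Measured prevalence will be near zero, apart from artefactual lines, whatever the true prevalence, and the positive controls should fail too. Substitute endonuclease IV (Nfo), and confirm that the controls work before running the 200 extracts.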